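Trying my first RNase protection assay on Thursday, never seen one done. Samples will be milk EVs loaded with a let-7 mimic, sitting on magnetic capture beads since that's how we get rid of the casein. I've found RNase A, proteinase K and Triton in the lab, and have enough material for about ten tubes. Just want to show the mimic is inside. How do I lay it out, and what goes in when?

Run four conditions in duplicate: untreated, RNase alone, proteinase K then RNase, and proteinase K then Triton plus RNase. Use tube nine for unloaded EVs, since milk carries its own let-7, and tube ten for EVs mixed with mimic without loading, given proteinase K then RNase.

Mimic can stick to beads and partly survive RNase, so it looks as if it's inside. If you load on the beads, block them first with 25 µg/mL poly(A) RNA for 5 minutes and leave it in, including for tube ten. Check compatibility if your qPCR uses poly(A) tailing.

Wash the beads and split into 100 µL aliquots in PBS, giving every tube the same incubations and buffer in place of omitted reagents. Add proteinase K at 100 µg/mL for 30 minutes at 37 °C. Stop it with 5 mM PMSF (you'll need this or AEBSF) for 10 minutes at room temperature. Add Triton to 1% for 10 minutes, then RNase A at 20 µg/mL for 30 minutes at 37 °C.

Finish by adding TRIzol LS or similar to the whole tube, then a spike-in such as cel-miR-39. Don't discard any supernatant, because proteinase K can release EVs from the beads.

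Mimic that's inside should survive proteinase K plus RNase within about a cycle, sit well above tubes nine and ten, and come up at least three cycles later with Triton.

Before Thursday, test the digestion on free mimic and on beads plus mimic, which costs no EVs. Duplex mimics can resist RNase A in PBS. If yours does, try Benzonase with 2 mM magnesium, again checking free mimic first.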